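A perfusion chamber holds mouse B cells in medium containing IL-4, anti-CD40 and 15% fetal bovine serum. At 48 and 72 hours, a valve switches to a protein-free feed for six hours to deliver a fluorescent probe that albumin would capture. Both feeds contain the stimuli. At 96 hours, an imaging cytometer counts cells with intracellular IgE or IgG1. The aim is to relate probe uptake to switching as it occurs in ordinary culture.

The natural first move is to accept the chamber if IgG1 looks normal. Following where the counts come from shows why that fails.

Both isotypes depend on the stimuli, but IgE switching also draws support from serum glucocorticoids. Each valve change removes that support, lowering IgE while largely sparing IgG1.

Let C be the IgE-positive percentage with uninterrupted serum. Withdrawal subtracts a loss L, leaving U = C − L. Steroid in the protein-free feed returns an amount G, giving S = U + G. The share of the loss recovered is therefore

G/L = (S − U)/(C − U).

To obtain these terms, divide each mouse's cells among chambers receiving continuous serum, plain pulses and supplemented pulses, with matched flow and solvent. Try several corticosterone or dexamethasone doses, starting at 100 ng/mL. Neither adds protein to capture the probe.

Ordinary switching means S = C, so choose the dose giving a ratio near one. Larger values indicate overshoot, because steroid can push IgE above baseline. The starting dose is not optimized for perfusion, so let this ratio decide.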